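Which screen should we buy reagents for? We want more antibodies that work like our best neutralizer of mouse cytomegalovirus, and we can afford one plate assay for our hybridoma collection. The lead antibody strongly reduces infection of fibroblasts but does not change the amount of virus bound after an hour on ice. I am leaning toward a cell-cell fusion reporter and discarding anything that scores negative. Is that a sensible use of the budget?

The usual reasoning takes normal binding on ice as proof of a later block, but cold binding may mainly reflect loose tethering to heparan sulfate. Your antibody could still halve particle retention at 37°C, and a fusion screen might discard the very clones you want.

Characterize the lead before ordering. Incubate capsid- and envelope-labeled virus for two hours at 37°C with buffer, control IgG or a neutralizing dose. Test each preparation for cold binding, infectivity and warm binding. For the last, expose cells for 20 minutes at 37°C, switch to medium with the same additive, and fix after another 100 minutes.

Count surface and internal particles together, without stripping, and then score the share of capsids that have lost their envelope signal.

If the total falls, screen for warm retention, for which genome qPCR should work. If the total holds and only the penetrated share falls, a fusion screen is reasonable. If both fall, you need both readouts.

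Nobody knows how often cold assays mislead this way, so let this pilot decide. A short time course helps distinguish poor retention from degradation.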